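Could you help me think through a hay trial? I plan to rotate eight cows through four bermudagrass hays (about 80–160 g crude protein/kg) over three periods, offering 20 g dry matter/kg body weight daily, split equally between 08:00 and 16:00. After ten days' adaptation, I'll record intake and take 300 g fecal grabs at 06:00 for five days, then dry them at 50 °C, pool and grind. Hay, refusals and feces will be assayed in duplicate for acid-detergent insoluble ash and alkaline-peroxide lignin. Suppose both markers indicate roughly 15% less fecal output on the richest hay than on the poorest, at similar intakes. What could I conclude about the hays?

You could conclude that the richest hay has higher dry matter digestibility, provided the difference holds up with cow and period in your model. Digestibility is one minus fecal output divided by intake, so if the poorest hay were 50% digestible, 15% less feces would put the richest at about 57.5%.

Sampling only at 06:00 would matter if marker concentration at that hour departed from the daily mean very differently between hays. That is unlikely here. Large daily swings mainly affect markers given in pulse doses, whereas yours arrive in every mouthful, in two equal meals, and mix in a rumen that retains fiber for roughly two days. Any small remaining offset should be similar across hays and largely cancel, leaving far too little to explain 15%. Agreement between two chemically different markers also argues against a quirk of marker recovery.

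The richest hay thus supplies more digestible dry matter per kilogram eaten. Protein itself need not be the cause, since higher-protein bermudagrass is often also younger and less lignified.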